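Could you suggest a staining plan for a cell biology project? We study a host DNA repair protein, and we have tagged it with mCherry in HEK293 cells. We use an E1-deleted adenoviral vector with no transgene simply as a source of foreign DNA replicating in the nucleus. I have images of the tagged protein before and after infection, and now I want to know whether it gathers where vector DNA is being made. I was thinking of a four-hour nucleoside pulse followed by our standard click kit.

Pulse with 50 µM 5-vinyl-2′-deoxyuridine (VdU) at 16–20 hours after infection. The usual ethynyl deoxycytidine, EdC, barely labels replicating adenoviral DNA in HEK293 cells, so active sites would appear idle. Replace the kit too. After fixation, quenching and permeabilization, immunostain viral DNA-binding protein in far-red, then apply fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C. Its intercalation provides reaction speed that ordinary tetrazines lack. Before interpreting mCherry overlap, confirm that viral compartments outshine those in infected cells stained without receiving VdU.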